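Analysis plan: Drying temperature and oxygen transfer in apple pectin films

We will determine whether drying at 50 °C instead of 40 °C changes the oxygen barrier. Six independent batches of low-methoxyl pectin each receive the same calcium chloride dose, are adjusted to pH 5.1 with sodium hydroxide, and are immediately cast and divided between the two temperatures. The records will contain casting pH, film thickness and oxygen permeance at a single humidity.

We will multiply permeance by thickness, average within each batch and temperature, and report the mean paired difference with its 95% confidence interval.

The calcium source would deserve attention if chloride left the casting solution near pectin's pKa of 3.5, with fewer carboxylates available for crosslinking. Propionate or acetate at equal calcium can then reduce oxygen transfer, though laboratories disagree and the gain needs checking against a chloride control. Our adjustment to 5.1 follows calcium addition, making ionization nearly complete. We will verify those pH entries and proceed with chloride as planned.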